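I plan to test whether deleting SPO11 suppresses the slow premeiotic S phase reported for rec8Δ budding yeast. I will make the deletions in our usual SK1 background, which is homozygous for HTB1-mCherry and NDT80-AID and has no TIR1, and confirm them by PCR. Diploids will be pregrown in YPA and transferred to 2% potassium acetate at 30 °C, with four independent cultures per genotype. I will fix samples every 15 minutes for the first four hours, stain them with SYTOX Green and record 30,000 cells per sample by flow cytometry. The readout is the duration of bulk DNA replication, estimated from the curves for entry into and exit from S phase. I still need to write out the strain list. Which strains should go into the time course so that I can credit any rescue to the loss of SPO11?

A faster S phase in rec8Δ spo11Δ than in rec8Δ would look like rescue, but it could also arise if losing Spo11 shortens replication in any background. Two independent effects could even cancel to give wild-type timing. I therefore need spo11Δ alone, so that I can compare the cost of losing Rec8 with and without Spo11. I also need wild type to establish that the delay appears under my conditions.

The flow profiles will combine cells that enter meiosis promptly, cells that enter late and cells that never leave G1. A genotype that changed those proportions could seem to replicate more slowly. Estimating both entry and exit largely deals with this, provided I scale the curves to the fraction that actually replicates. The four-hour cutoff worries me more, since the slowest rec8Δ cells may not have finished, leaving the estimate to reflect the quicker ones. Earlier divisions in spo11Δ should not remove cells from the 4C peak, because the nuclei stay within one cell and mature spores come later.

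The background does not seem to call for extra strains. Without TIR1, Ndt80 should not undergo auxin-dependent degradation, and it acts after replication anyway. Tagged H2B might shift timing slightly, but every strain carries it, and mCherry is well separated from SYTOX Green. A catalytically dead spo11 allele would test whether break formation is responsible, which goes beyond asking whether deleting the gene suppresses the delay.

I am confident that four diploids are the right set: wild type, homozygous rec8Δ, homozygous spo11Δ and the homozygous double mutant, all with HTB1-mCherry and NDT80-AID and without TIR1. I will run all four together in each replicate and fix a few later samples to establish the plateaus. I will credit suppression to the loss of SPO11 if the delay of the double mutant relative to spo11Δ is clearly smaller than the delay of rec8Δ relative to wild type.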